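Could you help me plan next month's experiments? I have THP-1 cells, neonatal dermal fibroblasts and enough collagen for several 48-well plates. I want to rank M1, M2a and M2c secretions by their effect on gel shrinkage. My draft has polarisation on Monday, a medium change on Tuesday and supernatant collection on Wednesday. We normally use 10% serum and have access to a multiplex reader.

Keep Tuesday's medium and use it as the recipe for a defined cocktail for each subset. Wednesday's may have lost the brief M1 cytokine surge, making your subsets appear equivalent, while Tuesday's contains stimulants that influence shrinkage directly.

1. Spin down both days' supernatants from three or more independent batches and store them at −80°C.
2. Quantify TNF-α, IL-1β, IL-18, IL-12, IL-8, MCP-1, TGF-β and your polarising cytokines. Timing is not widely established, and if the differences persist, your draft may suffice.
3. Otherwise, add recombinant factors to fresh medium at Tuesday's average levels, without stimulants.
4. Incubate each subset's stimulants in cell-free medium for 24 hours.
5. Run cocktails with and without those stimulants, alongside Tuesday's medium, stimulants alone and plain medium. Try cocktails at 2.5% and 10% serum with matched controls, because 10% may hide effects.
6. Record the percentage of area lost daily for three days.

Rank the cocktails only once restoring the stimulants reproduces the effect of Tuesday's medium. If it fails, revisit your ingredients and their active doses.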